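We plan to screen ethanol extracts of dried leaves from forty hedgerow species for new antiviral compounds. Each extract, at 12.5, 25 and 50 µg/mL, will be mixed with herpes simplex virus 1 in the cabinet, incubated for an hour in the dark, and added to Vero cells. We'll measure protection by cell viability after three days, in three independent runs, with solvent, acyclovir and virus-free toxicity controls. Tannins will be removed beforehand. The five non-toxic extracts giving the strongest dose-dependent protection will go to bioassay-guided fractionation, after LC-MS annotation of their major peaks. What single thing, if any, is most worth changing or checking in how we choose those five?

Viability at three days reports how many cells remain metabolically active, so anything that destroys the inoculum during the first hour will score as well as a new inhibitor of replication. Solvent effects and direct reduction of the viability reagent should show in the controls, and three runs guard against chance. Tannins would inactivate virions, but they have been removed. Saponins and fatty acids can damage the viral envelope, although at 50 µg/mL of crude extract or less, strong detergent action without toxicity is unlikely to be widespread.

Chlorophyll derivatives are harder to dismiss. Ethanol extracts them efficiently, and drying and extracting leaves generates pheophorbides and related pigments in amounts that vary between species. These enter membranes and produce singlet oxygen in light, inactivating enveloped viruses at low concentrations. As an illustration, just 0.1% pheophorbide a in a 25 µg/mL extract gives about 40 nM, plausibly enough to matter, although results differ between laboratories on whether such traces explain an extract's protection. The incubation is dark, but mixing and plating presumably take place under cabinet or room lighting, with pigment and virus already together.

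The resulting protection would be reproducible and dose-dependent. It could also appear non-toxic, since cells can repair membrane damage that virions cannot. Such extracts would meet every selection criterion, and annotation of major LC-MS peaks could overlook a potent minor pigment. Whether the handling light is sufficient is uncertain, but all forty samples are leaves, so several of the five fractionations could end at the same familiar compounds.

Working under dim light would reduce this effect, but removing the pigments tests their contribution more directly, including any activity they have in the dark. The change most worth making is therefore to pass the active extracts through a chlorophyll-removing cleanup, confirm loss of pheophorbides by targeted LC-MS, and retest them beside the untreated extracts. Cleanup may lose some interesting lipophilic compounds, but rediscovering chlorophyll breakdown products is the greater risk, so the five should be chosen on the protection that survives.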